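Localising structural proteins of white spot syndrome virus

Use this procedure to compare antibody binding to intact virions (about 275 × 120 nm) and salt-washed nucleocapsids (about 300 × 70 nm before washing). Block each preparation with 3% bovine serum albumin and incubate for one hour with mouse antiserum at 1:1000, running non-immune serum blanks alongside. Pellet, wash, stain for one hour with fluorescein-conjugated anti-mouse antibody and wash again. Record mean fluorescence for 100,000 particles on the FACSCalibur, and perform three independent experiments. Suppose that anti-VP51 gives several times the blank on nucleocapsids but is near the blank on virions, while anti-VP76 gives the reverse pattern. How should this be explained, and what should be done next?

My first thought is about size, since these particles sit near or below the FACSCalibur's scatter limit, and some events will be aggregates or background. Could that create the pattern? Clumping or stickiness would raise the signal for both antisera on one preparation, and for its non-immune blank too. Poor sensitivity would flatten the differences. Here each antiserum gives several times the blank on a different preparation, so each preparation is demonstrably detectable and each serum works. A size artefact is very unlikely to produce that reversal, although I wouldn't convert the means into copies per particle.

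I also wonder whether salt washing stripped VP76 from the nucleocapsids. That could explain a negative there, but not the binding to intact virions, where antibodies cannot cross the envelope. Extensive envelope damage is unlikely, because it should also have exposed VP51.

I would therefore read VP51 as a nucleocapsid protein hidden by the envelope, and VP76 as an envelope-associated protein exposed on the virion surface and lost when the envelope is removed. Next I would confirm this by Western blotting envelope and nucleocapsid fractions, with VP28 and VP664 as the respective markers, and by immunogold electron microscopy of both preparations.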